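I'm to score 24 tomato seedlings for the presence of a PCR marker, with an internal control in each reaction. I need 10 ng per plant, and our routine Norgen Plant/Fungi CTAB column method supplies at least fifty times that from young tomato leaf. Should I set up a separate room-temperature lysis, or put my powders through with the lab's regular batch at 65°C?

The batch uses the more forceful treatment, and force can reduce output when it also releases something inhibitory. That applies to this kit: young tomato leaves yield about a third less when heated, possibly because dissolved polysaccharides weaken column binding. I may well lose that DNA.

For the loss to matter, though, my answer would have to depend on the amount recovered, or the amount would have to fall below what the assay needs. I'm only scoring whether a band is present, and the fiftyfold surplus is what the heated method already provides. Extra DNA would stay in the freezer without changing a single call.

I'll join the regular batch, lyse for ten minutes at 65°C, and finish by the kit instructions. Then I'll put 10 ng into each PCR and score as usual.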